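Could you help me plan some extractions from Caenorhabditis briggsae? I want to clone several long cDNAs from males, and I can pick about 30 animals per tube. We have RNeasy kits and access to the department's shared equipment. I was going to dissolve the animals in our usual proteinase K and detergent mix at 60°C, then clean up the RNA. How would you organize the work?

Break the males open in a bead mill, with no digestion beforehand. Your 60°C step risks fragmenting those long transcripts, even with cleanup afterward, and normal recovery would hide the loss. Milling alone should release a similar amount.

Transfer washed males into 350 µL of RLT plus 1% beta-mercaptoethanol, with one 5 mm steel bead. Shake at once for 2 minutes at 20–30 Hz, twice, then spin and take the supernatant through RNeasy. This approach is borrowed from C. elegans, so first confirm that your species gives sharp ribosomal peaks by capillary electrophoresis.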